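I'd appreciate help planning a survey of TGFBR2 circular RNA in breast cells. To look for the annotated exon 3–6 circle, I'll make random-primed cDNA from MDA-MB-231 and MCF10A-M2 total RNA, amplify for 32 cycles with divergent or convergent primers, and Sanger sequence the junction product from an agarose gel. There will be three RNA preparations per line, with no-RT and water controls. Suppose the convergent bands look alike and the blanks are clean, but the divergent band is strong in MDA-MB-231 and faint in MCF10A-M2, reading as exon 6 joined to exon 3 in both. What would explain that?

Consider the circle's path to the gel. In the cell it has no ends for exonucleases to attack, so it turns over slowly and is unlikely to change during a few minutes of rinsing and harvesting. Denaturing lysis then stops RNases, and random primers can copy it without a poly(A) tail. It should reach measurement much as it was in culture.

During reverse transcription, the enzyme might jump between linear templates and mimic a junction. However, such jumps favour short repeats, and would have to land repeatedly on the exact annotated splice sites, preferentially in one line. That is unlikely. The enzyme may also travel around a circle more than once, but this should inflate both lines similarly.

During PCR, the abundant convergent target may plateau before cycle 32 while the rarer junction is still amplifying. Matching convergent bands could therefore conceal severalfold differences in TGFBR2 expression. They could also hide unequal input, although a large bias in the same direction across three preparations from matched amounts of intact RNA is improbable.

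The likeliest explanation is that both lines make the exon 3–6 circle and MDA-MB-231 contains more of it per unit of RNA. The gel cannot give the fold difference or distinguish greater transcription from more efficient back-splicing or slower loss. RT-qPCR for the junction and for linear TGFBR2 outside exons 3–6, normalised to reference genes, would show whether the circle is enriched relative to its host transcript, and RNase R resistance would confirm circularity.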